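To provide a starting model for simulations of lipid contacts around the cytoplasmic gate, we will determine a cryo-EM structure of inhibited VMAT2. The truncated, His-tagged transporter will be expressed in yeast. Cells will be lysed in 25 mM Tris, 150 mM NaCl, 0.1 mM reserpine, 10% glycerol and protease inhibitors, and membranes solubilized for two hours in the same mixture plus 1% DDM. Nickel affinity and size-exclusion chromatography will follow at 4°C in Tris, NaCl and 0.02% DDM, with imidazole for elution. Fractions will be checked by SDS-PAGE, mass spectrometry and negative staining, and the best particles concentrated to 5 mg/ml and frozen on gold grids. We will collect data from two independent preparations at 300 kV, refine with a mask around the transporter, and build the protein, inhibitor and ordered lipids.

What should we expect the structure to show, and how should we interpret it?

Reserpine-bound VMAT2 should be open toward the cytoplasm, with the inhibitor in the central cavity and the luminal gate closed. Whether this preparation delivers that state is less certain. Reserpine is supplied only through solubilization, after which every wash offers fresh micelles into which it can partition. Its very slow dissociation argues against complete loss, but tight binding is favored by a proton gradient that lysed, solubilized material cannot sustain. Incomplete occupancy, possibly with a lumen-facing population, is therefore a risk, though findings on reserpine retention vary between laboratories. A good map should expose it, since reserpine is large and distinctive.

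The lipids are more likely to mislead unnoticed. Two hours in 1% DDM, followed by two columns without added lipid, lets a large excess of detergent compete for every surface site. Tightly held lipids may survive, but exchangeable ones around the gate probably will not, and any survivors come from yeast, which supplies ergosterol in place of cholesterol. A DDM tail can look much like part of a phospholipid, and detergent lodged between the gate helices could affect their spacing. A lipid built there might remain trapped throughout a simulation, appearing to confirm the contact.

Two preparations would reproduce that error, while gels, protein mass spectrometry and negative staining address identity and aggregation. The transporter's small size may limit resolution, but that failure would be obvious. Masking is reasonable, although it makes peripheral density harder to judge.

The work should proceed with about 10 µM reserpine maintained through purification and freezing, and the result should be read as a detergent-solubilized conformation, called inhibited only where the ligand density supports it. Ambiguous chains should stay unassigned, and simulations should start from protein and inhibitor alone in a bilayer resembling the vesicle membrane, so that gate contacts emerge as predictions.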